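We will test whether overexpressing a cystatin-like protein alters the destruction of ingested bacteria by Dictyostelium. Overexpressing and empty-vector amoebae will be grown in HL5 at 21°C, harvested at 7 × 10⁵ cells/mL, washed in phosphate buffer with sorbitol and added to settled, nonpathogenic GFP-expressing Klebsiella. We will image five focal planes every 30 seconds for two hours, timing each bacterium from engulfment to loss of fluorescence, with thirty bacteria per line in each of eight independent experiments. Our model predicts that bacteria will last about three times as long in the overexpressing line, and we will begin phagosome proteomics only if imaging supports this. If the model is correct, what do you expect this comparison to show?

The clock starts at engulfment for each bacterium, so a difference in uptake between the lines should not masquerade as a difference in destruction. For nonpathogenic Klebsiella in healthy amoebae, I would expect fluorescence to last something like five to ten minutes. A threefold delay would make that fifteen to thirty minutes. Frames every 30 seconds resolve both easily, and two hours is long enough for most events.

The main question is whether fluorescence follows the bacterium's fate or merely the acidity of the phagosome. Acidification takes only a few minutes and can quench GFP, which might seem to set the same clock in both lines. However, this GFP is in the cytoplasm of a bacterium that defends its internal pH while its membrane is intact. Once the membrane fails, protons should enter within seconds. The slow step is therefore damage to the bacterium, and longer survival should appear as longer fluorescence. For the same reason, slower digestion of GFP itself should not create much false delay, since quenching comes first.

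Bleaching over 1,200 exposures is possible, but at modest illumination it should be gradual and shared by uningested bacteria, unlike abrupt extinction in a phagosome. Five planes should cover enough depth to distinguish disappearance from a change in focus. Both lines are harvested at the same low density and spend the same time in buffer, so early starvation should affect them similarly.

Individual lifetimes will scatter widely, but thirty bacteria should fix each experiment's median to within about 20 percent. Eight paired experiments should then separate a threefold effect comfortably from daily variation.

If the model is correct, I expect a clear shift towards longer fluorescence in the overexpressing line, with a median around three times the control, roughly twenty minutes against seven, in nearly every experiment. I would keep bacteria still fluorescent at the end as censored observations, since dropping them would shrink the difference. I am fairly confident that the comparison would support starting proteomics, though less sure of the absolute times.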